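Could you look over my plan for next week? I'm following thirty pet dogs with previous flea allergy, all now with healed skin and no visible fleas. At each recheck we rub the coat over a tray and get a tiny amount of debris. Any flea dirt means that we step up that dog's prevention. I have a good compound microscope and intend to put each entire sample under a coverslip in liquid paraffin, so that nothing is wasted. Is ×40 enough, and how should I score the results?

A total magnification of ×40 is fine, but keep half of each sample out of the paraffin. Your dogs will probably carry very little dirt, and that is where wetted blotting paper tends to outperform a slide. The likely reason is that a fragment too inconspicuous to catch your eye still bleeds into a noticeable mark.

At each visit, take out the hair and any bloody crusts, then share the dry debris between a sheet of white blotting paper and a slide. Give the paper three drops of water and set a ten-minute timer. As it dries, add paraffin to the slide and cover the whole mount in rows, looking for dark red curved or round pieces. Then tap the paper from behind and look for reddish halos.

Step up prevention if either half is positive, even for one speck. Inspect the skin after a paper-only result, since a fresh scratch could explain it.

How this compares with microscopy of an undivided sample is untested, so keep separate columns to see what each test is contributing.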